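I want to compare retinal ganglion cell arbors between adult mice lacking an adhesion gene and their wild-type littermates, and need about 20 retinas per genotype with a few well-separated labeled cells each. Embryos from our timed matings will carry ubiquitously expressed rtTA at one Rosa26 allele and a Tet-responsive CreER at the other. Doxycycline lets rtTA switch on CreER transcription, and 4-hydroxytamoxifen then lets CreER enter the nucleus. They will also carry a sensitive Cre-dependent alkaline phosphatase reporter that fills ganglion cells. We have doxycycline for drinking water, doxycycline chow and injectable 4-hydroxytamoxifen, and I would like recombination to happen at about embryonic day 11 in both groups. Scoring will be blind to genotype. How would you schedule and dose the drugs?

The aim is a few labeled cells per retina, whereas customary doxycycline and tamoxifen regimens were designed to recombine as many cells as possible. With a sensitive reporter, those doses would probably give overlapping arbors, so both should start low.

Giving the drugs together on day 11 would be inefficient, because CreER needs time to accumulate and 4-hydroxytamoxifen is short-lived. A lead of a day or two would solve that, provided the Tet promoter is still responsive. That is less secure in an embryo than in a selected cell line. Tet promoters left idle through development can become silenced, which is general knowledge of these systems and not an established fact about this allele. Ubiquitous rtTA does not guarantee an accessible target. Starting doxycycline around implantation may keep the promoter open, and costs little because the injection still sets the date. It does, however, allow more time for ligand-independent recombination.

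At day 11 most retinal cells are dividing progenitors, so one event could label several neighboring ganglion cells. This does not defeat the plan, since ganglion cells are a small minority of the progeny, but events must be rare, and lowering the dose will not separate sisters. Unequal drug exposure between genotypes is a smaller concern because littermates share a dam. Pregnancy loss also becomes less likely with a small injection.

The plan is to supply doxycycline chow, which avoids the reduced drinking caused by bitter water, at about 200 mg per kg of food from day 3 through day 11, counting the plug as day 0.5. Each dam then receives one intraperitoneal injection of 4-hydroxytamoxifen on day 11 and returns to ordinary chow.

Before the main cohort is committed, pilot litters should receive 0, 25, 100 or 250 µg on that same diet, with retinas stained at weaning. The zero dose will reveal whether early doxycycline causes mistimed labeling. The dose giving roughly two to five isolated arbors then serves both genotypes. Confidence in the schedule is moderate, while the best dose could differ severalfold from these estimates.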